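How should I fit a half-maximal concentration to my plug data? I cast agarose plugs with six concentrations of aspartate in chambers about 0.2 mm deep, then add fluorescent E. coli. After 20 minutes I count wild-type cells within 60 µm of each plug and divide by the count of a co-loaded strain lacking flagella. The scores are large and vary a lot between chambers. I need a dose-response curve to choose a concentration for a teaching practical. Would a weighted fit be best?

Counts like these come from suspension flowing around a gel that has already set, probably without displacing the liquid closest to it. Cells must cross that layer themselves, taking roughly t = w²/(2D). For an illustrative width w of 50 µm, swimmers (D of a few hundred µm²/s) need seconds, whereas non-swimmers (about 0.2 µm²/s) need nearly two hours.

Your reference strain may therefore be almost absent from the counting zone. That inflates the scores and lets a few stray cells change them greatly. Weighting cannot remove this bias, so rebuild the scores before fitting.

1. Most importantly, get a swimming baseline. Run wild type with buffer-only plugs, and a motile tar mutant with aspartate plugs. Neither should accumulate appreciably, and the mutant also controls for aspartate metabolism.
2. Photograph everything at 20 minutes, covering opposite sides of about four independent plugs per condition.
3. Set zero at the actual agarose edge, since the first cells may lie beyond it.
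4. Measure density in strips parallel to that edge, at most 10 µm wide, and divide each profile by its far plateau.
5. Plot the non-swimmers alone. Expect a gap followed by a plateau, and take the half-plateau distance as the gap width.
6. Calculate enrichment as the mean normalized wild-type density within your 60 µm zone divided by the same quantity for a swimming control. If you use fluorescence ratios, drop strips with too few cells, which report only background.
7. Fit these enrichments against plug concentration, treating each plug as one replicate. Quote a half-maximal value only if the response has a clear maximum.

The gap is documented for just one chamber design, and its mechanism is untested. Check it with non-swimmers around a buffer plug. It should appear immediately, exclude inert cell-sized beads, and admit swimmers. If swimmers stay out too, look for a gel skirt or a misplaced edge. If it widens, look for flow.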